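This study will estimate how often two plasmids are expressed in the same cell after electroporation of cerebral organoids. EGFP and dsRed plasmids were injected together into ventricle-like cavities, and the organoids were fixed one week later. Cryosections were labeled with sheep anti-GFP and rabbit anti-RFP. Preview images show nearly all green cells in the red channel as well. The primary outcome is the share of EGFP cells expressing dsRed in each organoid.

Stain and image EGFP-only organoids with the complete protocol before scoring any overlap. Rabbit anti-RFP sometimes detects EGFP itself, so a raw count could approach 100% without true co-expression. Record the fraction of green cells scored red in the control (c) and the experiment (f). If c is near zero, report f. Otherwise, gauge the true fraction as (f − c)/(1 − c), assuming similar EGFP levels and complete dsRed detection. This estimate becomes unusable as c nears one. If omitting anti-RFP clears the control, restain with an antibody that passes both single-reporter controls and recount.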